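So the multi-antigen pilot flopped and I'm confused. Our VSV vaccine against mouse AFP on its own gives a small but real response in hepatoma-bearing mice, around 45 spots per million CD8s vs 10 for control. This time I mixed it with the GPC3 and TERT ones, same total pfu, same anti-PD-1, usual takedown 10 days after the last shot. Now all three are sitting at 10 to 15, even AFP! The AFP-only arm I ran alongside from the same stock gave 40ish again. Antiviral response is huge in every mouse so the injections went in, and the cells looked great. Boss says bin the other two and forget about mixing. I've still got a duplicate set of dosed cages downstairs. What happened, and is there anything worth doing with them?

My best bet is that day 10 was too early for a split dose. Each vector went in at a third of its usual dose, and self-antigen responses to VSV vaccines can keep building for weeks after the antiviral peak. Your AFP-only arm largely clears the stock and assay, so keep those cages until about day 30 after the last shot, if your protocol and their tumor burden allow.

A late rise isn't guaranteed for these antigens, so test each separately, with AFP-only and control mice harvested alongside. Keep your plating density and add a lower one. Fix the date now and record deaths, since survivors can inflate late averages. Follow tumor growth meanwhile, because weak spleen responses don't rule out tumor control. At takedown, examine tumor-infiltrating cells, where responders may have gathered, and expand splenocytes with each peptide for five to seven days to reveal low-level priming.

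If the mix is still flat:

- Dilution is likeliest. Compare full-dose AFP with one-third-dose AFP alone. If the response disappears, restore each vector's dose, provided the total is tolerated and approved.
- Competition from viral epitopes could compound it. Add an arm with one-third AFP topped up with empty VSV. If that does worse than one-third alone, try separate injection sites, if your route allows, or prime with a different platform.
- Interference from GPC3 or TERT is less likely. Suspect it if the full mix does worse than AFP plus empty VSV. Those two may also simply be inactive, so check expression and test each alone at full dose.

If you can spare mice from the late harvest, boost those with the same antigens in another format, such as peptides with poly(I:C) and anti-CD40, and read out a week later. More VSV would mostly meet neutralizing antibody. Include a few unprimed mice given only the boost, so you can tell recall from a new response.

Your boss may be right about this particular mix, and AFP alone is a sensible fallback, but keep the other two until they've failed individually at a late harvest.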